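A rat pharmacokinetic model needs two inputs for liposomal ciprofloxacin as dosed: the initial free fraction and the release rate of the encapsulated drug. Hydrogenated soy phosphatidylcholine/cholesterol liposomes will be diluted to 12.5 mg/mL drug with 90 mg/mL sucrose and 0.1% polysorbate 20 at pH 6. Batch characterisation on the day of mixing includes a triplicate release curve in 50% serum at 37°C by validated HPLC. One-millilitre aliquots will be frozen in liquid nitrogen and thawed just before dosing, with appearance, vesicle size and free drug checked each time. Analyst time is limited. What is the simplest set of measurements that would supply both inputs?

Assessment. Both inputs must describe the material entering the rat, which will have been frozen and thawed. The free fraction is straightforward, since free drug is already measured at every thaw. Dividing by total drug captures any leakage caused by ice or by polysorbate 20, and a sealed aliquot should retain its batch total.

The release curve, however, is scheduled on liposomes that have never been frozen. Using it assumes that freezing leaves their interior unchanged. Sucrose should limit fusion, and rigid hydrogenated lipid with cholesterol should retain most of the payload, so appearance, size and free drug may all look acceptable. None of those measurements reports the physical state of the encapsulated drug.

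That matters particularly for ciprofloxacin, which is held inside loaded vesicles at a very high concentration. Ice formation can concentrate it further and nucleate crystals that persist after thawing, with external sucrose preserving the vesicles and surfactant helping the membrane accommodate crystal growth. Crystalline drug must dissolve before crossing the bilayer, so release could become appreciably slower with little change in measured diameter. A curve from the day of mixing would then give the model the wrong rate.

Microscopy could establish whether crystals form, but the model needs only their kinetic consequence. Paired fresh and thawed curves would likewise spend analyst time on a preparation no animal receives. Repeating the curve at every dosing is also unnecessary, because identical small aliquots held in liquid nitrogen and thawed consistently should behave alike.

The simplest plan is to move the existing triplicate release experiment to thawed material, using three aliquots handled exactly as for dosing and run in 50% serum at 37°C. Free and total drug at the start supply the initial free fraction, and the subsequent curve, corrected for that starting free drug, supplies the release rate. The routine thaw checks continue, and no extra curve is added. Crystallisation is likely rather than assured, but these measurements give the appropriate inputs whether or not it occurs.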